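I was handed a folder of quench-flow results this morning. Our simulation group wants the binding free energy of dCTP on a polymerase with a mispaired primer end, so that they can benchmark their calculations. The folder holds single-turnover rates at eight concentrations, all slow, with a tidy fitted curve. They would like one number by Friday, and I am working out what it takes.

I need the net Kd for ΔG° = RT ln(Kd/1 M). The curve's midpoint is tempting, but even slow chemistry doesn't guarantee equality. A second nucleotide might speed incorporation, and a tenfold overestimate would cost about 1.4 kcal/mol. Precedent is slim, so I'll check. I'll titrate dCTP against active, fingers-labelled enzyme on excess dideoxy-terminated DNA, starting far below that midpoint. Then I'll record stopped-flow traces with blocked and normal primers, since blocking may alter binding, and fit them jointly with the titration and quench results. Until then, I only have a Km.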